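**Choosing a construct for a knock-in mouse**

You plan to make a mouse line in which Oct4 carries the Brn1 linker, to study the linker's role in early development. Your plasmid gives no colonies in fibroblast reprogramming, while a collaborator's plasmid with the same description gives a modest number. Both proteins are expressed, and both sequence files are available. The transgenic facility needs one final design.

**Possible cause:** The plasmids may end the linker at different residues. Where a donor's basic cluster is longer than Oct4's, a length-preserving swap can add an arginine or lysine to the front of the homeodomain. That may suffice to silence a partly working protein. Picking the stronger phenotype could therefore give you a mouse with two elements altered.

**Check:** Compare the exact junctions before investigating culture conditions. Label the complete basic cluster in each parent. Bring both edges into register, allowing a gap inside the shorter cluster, and look for donor cluster residues in each plasmid.

**Fix:** Choose the design whose insert begins after the upstream domain's last structurally equivalent residue and finishes immediately ahead of the donor's cluster. Oct4's cluster must keep its native sequence, length and charge. Overall protein length is free to change.

**Confirm:** Before ordering animals, test versions with and without any doubtful residue against wild type in one experiment, at similar expression. Count only the persistent impairment as a linker effect. This advice rests on one paralog pair in fibroblasts and does not predict severity in embryos.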